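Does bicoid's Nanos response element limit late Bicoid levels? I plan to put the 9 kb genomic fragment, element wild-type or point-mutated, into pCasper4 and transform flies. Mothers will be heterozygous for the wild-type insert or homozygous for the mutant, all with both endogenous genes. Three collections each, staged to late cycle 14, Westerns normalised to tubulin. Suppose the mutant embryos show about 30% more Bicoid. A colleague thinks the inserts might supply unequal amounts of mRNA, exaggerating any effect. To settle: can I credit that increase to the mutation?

Bicoid is made from maternally deposited mRNA, so its amount scales roughly with the number of functional gene copies in the mother. The Western detects endogenous and transgenic protein together. Mothers heterozygous for the wild-type insert carry three copies, while mothers homozygous for the mutant insert carry four. If all copies are expressed similarly, the expected ratio is 4/3, or about 33% more Bicoid, with no effect of the mutation at all.

The colleague's concern is therefore large enough to explain the entire result. In addition, pCasper4 inserts at essentially random sites, so output per copy can differ between lines in either direction. Tubulin corrects only for loading, and three collections repeat the same imbalance.

So no, the 30% increase cannot be credited to the mutation. Nor does it show that the element does nothing.

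The comparison needs equal copy numbers, ideally with both constructs at the same attP site, or otherwise with several independent lines of each. A bicoid-null background would stop endogenous protein from diluting the effect. Measure bicoid mRNA and protein in early embryos to establish the starting supply, then compare the late-to-early protein ratio for each genotype. Late mRNA is unsuitable for normalisation, because the element may itself control its decay. If the mutant starts at the same level but retains more Bicoid in late cycle 14, that would support a role for the element.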